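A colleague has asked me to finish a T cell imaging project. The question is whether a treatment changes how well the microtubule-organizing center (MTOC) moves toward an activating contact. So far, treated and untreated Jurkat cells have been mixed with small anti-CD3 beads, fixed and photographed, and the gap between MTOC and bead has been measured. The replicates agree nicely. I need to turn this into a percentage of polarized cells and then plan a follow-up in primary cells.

These gaps only mean what we want if the beads are outside. Jurkat cells can engulf such beads efficiently, and an ingested bead may end up next to the MTOC with no surface synapse. Agreement among replicates is no comfort, since all would share the error. Nor can I count on excluding a few cells, because frequent uptake would leave me a possibly atypical remainder. The Jurkat work belongs on a flat surface.

I'll coat glass chambers for an hour at 37°C with 25 µg/ml anti-mouse IgG. The cells get 1 µg/ml mouse anti-CD3 for 20 minutes on ice, then 15 minutes in the chambers at 37°C, then warm 4% paraformaldehyde. I'll use phalloidin and rabbit anti-tubulin, which avoids a secondary that would bind the anti-CD3.

Next I'll take stacks through random fields in roughly 0.2 µm steps and score all the cells, reaching 70 or more per condition. To qualify, an MTOC must be central and at the stimulatory surface in both xz and yz. Cells on a non-activating adhesive coating will supply any numerical threshold. Flattening could fool me too, so I'll also divide MTOC height by cell height.

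Primary cells can ingest beads as well. For them, I'll fix at 15 minutes and apply fluorescent anti-mouse IgG before permeabilization to mark exposed beads, then record the fraction enclosed or deeply wrapped in actin stacks. With confirmed external 4.5 µm beads, polarized will mean less than 4 µm from the bead's center. If uptake is frequent, they go onto glass too.

I have no measured uptake rate or size for the bias, and a cell that engulfs a bead may still have polarized. I'll run the same uptake check under my colleague's conditions, and keep the bead results if uptake proves rare. Until then, I'll describe them as proximity and state that engulfment could account for them.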